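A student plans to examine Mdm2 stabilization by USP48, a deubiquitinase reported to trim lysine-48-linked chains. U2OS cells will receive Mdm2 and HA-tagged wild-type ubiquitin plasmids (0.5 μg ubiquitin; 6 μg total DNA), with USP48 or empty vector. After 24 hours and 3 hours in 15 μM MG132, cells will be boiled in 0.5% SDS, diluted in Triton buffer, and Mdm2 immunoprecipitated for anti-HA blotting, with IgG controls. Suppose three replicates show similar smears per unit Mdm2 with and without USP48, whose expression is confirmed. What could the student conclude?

The anti-HA signal responds to tagged ubiquitin attached to Mdm2, however that ubiquitin is linked. Boiling in SDS largely removes associated proteins and stops deubiquitination in the lysate, so the smear can reasonably be assigned to Mdm2. It still combines single ubiquitins at multiple lysines with K48, K63, K11 and mixed chains, whereas the proposed activity concerns only K48 chains.

That difference is large enough to matter, because overexpressed Mdm2 ubiquitinates itself heavily and in several ways. As a rough illustration, if K48 chains supplied 30% of the signal and USP48 removed half of that, the total would fall by only 15%, which is difficult to see in a smear. Trimming also leaves the proximal ubiquitins attached, and other modifications can keep Mdm2 in the same region of the gel. MG132 enriches degradative chains, but does not make the readout specific for them.

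The treatment adds a second limitation. During three hours without proteasomal clearance, a short-lived protein such as Mdm2 accumulates conjugates, and continued ubiquitination may offset modest trimming. The block also suppresses the very difference in degradation that stabilization would produce. An enzyme that ignores Mdm2 and one that shortens its K48 chains could thus give much the same blot, and confirming USP48 expression does not establish its activity.

The student could conclude that USP48 does not detectably change total ubiquitination of Mdm2 under these conditions. This argues against wholesale removal of ubiquitin, but neither excludes K48 trimming nor shows that any stabilization is independent of deubiquitination. The next step is to probe the same denaturing immunoprecipitates with a K48-specific antibody, or repeat with K48-only HA-ubiquitin, remembering that endogenous ubiquitin still enters those chains. A cycloheximide chase without MG132, comparing vector, wild-type USP48 and a catalytically inactive mutant, would then show whether Mdm2 is stabilized and whether catalysis is required.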